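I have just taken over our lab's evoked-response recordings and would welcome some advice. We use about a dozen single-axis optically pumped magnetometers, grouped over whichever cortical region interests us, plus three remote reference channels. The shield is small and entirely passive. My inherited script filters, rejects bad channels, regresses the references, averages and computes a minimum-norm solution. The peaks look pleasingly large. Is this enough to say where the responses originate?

Large peaks can coexist with leftover interference strong enough to distort your maps. Add first-order homogeneous field correction directly after regression, and treat it as the default until you have tested it.

Build N with one row per sensor, holding that sensor's unit orientation. Form M = I − N pinv(N), and apply it to the recordings and the lead field alike. Re-estimate the covariance, using a rank three below the channel count.

Your traces may drop to around half their height, because some brain field looks uniform across a cluster. That loss cannot tell you whether the step helped. Run both scripts on matching channels and trials, and divide the absolute difference between peak and baseline means by the baseline standard deviation. Do this for sensors and sources. Adopt the correction if this ratio improves across participants and the maxima make anatomical sense.

The benefit is not established for every setup. It can vanish or reverse when residual interference is weak, or when almost parallel sensors cover a single field lobe.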